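When is a longer incubation useless? I have been reading about a dissolved radical that amplifies magnetic resonance signals from fungal walls. Prolonged soaking can give nothing, whereas grinding works, probably by bringing the radical close to tightly packed polymers.

Nematode larvae also need opening, by partial digestion of the cuticle, before antibodies can label their insides. Some strains inexplicably take much longer, and can look negative if stopped early. Both cases tell me to consider the route to a target before doubting its presence.

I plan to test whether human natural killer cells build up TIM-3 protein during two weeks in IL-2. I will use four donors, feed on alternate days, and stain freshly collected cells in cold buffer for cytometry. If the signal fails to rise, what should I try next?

My cells would be unopened too, leaving their contents undetectable. Their membranes shut out antibody as the cuticle does, so I might abandon a correct hypothesis. I need gentler treatment than grinding, however, because the cells must survive as single particles.

In IL-2-expanded CD8+ T cells, surface TIM-3 can drop between days 4 and 14 while the total grows, much of it held internally. I can only suspect this in natural killer cells. To find out, I will surface-stain paired tubes, fix in 2% paraformaldehyde for 15 minutes, try five minutes in 0.1% Triton, block, and restain one. A growing internal share should lower the background-corrected surface-to-total ratio, and I will check the total against whole-cell immunoblots.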